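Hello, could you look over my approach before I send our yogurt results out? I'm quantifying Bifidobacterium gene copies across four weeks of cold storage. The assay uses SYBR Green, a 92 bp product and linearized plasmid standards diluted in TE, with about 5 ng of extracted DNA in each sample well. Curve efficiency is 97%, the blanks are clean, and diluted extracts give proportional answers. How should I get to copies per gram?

The usual first move is to read copies off the standard curve, and that is right for your assay. Plasmid standards with very little total DNA can lag behind samples and inflate counts when the product is long, roughly 350–720 bp. Yours is only 92 bp, where adding carrier DNA offers little, so keep your current mix.

Calculate copies per well as 10^((Cq − intercept)/slope). Multiply by any dilution factor and by elution volume over template volume, then divide by the grams of yogurt extracted. Report the replicate variation for each week.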